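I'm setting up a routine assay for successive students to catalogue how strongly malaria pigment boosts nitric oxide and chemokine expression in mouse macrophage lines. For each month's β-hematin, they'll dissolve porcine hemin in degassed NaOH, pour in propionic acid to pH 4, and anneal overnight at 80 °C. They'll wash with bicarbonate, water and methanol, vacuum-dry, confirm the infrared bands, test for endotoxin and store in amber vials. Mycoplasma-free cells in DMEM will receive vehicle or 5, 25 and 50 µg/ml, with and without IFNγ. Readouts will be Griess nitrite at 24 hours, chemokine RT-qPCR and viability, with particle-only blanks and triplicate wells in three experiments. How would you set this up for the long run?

A catalogue built by successive students depends on 25 µg/ml meaning the same stimulus every month, so I would look at what could shift beneath that number. Endotoxin synergises strongly with IFNγ, but you test each batch. Pigment absorbs near the Griess wavelength, but your particle-only blanks should reveal that. Toxicity and mycoplasma are covered, and the bicarbonate washes should remove most unreacted heme.

The physical form of the pigment is less well controlled. Pouring acid into alkaline hemin creates local extremes of pH and supersaturation, so precipitation depends on how quickly each student pours and stirs. Annealing will not necessarily erase those differences. Two batches can show the correct infrared bands yet differ in crystal size and aggregation, which affect settling, uptake and exposed surface. For similarly shaped crystals, halving their dimensions gives roughly twice the surface and eight times the particle count at the same mass.

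Normalising to vehicle or IFNγ alone cannot remove this variation, because those wells contain no pigment. Three experiments using one month's batch could also agree closely while all being unrepresentative. If one student tests one line in March and another tests a second in June, a difference between powders could enter the catalogue as a difference between macrophages.

I am fairly confident that this is the main long-term risk, although I cannot predict its size, so I would keep the assay with two changes. First, replace the pour with acid addition at a fixed rate, temperature and stirring speed, accepting batches only within a set crystal size range by electron microscopy. Second, reserve a large reference lot in dry, single-use aliquots, and run it beside every new batch and cell line, dispersed identically and at all three doses. Reporting responses against that lot should keep entries comparable between students.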